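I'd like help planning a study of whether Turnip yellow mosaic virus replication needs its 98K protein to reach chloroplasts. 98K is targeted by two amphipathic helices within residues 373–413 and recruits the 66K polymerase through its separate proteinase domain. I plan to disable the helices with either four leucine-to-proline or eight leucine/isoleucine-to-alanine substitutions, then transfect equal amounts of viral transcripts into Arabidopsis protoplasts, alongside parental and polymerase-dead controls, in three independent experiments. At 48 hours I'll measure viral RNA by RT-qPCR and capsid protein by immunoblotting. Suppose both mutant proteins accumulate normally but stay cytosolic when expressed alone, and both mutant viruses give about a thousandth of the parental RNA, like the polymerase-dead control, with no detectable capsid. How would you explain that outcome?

The best explanation is that 98K must reach the chloroplast envelope for the virus to replicate. Without working helices it cannot anchor there or bring 66K with it, so membrane-bound replication complexes never form.

RNA at the polymerase-dead level is what leftover input transcript would give, so neither mutant shows detectable replication. Capsid is absent because it is translated from a subgenomic RNA made only during replication. Normal accumulation of the mutant proteins argues against simple instability.

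Could the substitutions have wrecked 98K more generally? That would be a fair worry with prolines alone, since they break helices. Alanines, however, favour helix formation while weakening the hydrophobic face that enters the membrane, and they give the same result. Both sets of changes also lie outside the proteinase domain that recruits 66K, so that interaction should survive. Two chemically different ways of disabling the same targeting element both leave 98K cytosolic and abolish replication, which is good evidence that chloroplast targeting is required.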